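Why would a healthy vessel ignore flow? Modest pressure gradients usually quieten contractions in short segments of rat gut lymph vessels, but rarely in long ones, probably because greater resistance leaves too little fluid drag on the wall. An input adequate for one preparation can make another seem incapable.

**Exercise.**

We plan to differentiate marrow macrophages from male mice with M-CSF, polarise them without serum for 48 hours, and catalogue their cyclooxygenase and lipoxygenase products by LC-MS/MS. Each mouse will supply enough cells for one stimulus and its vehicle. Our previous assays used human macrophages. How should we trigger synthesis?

**Solution.** Any trigger carried over from earlier assays was chosen for other cells, and a less responsive system may barely register it. Human macrophages correspond to the short segments, and the customary calcium ionophore A23187 to the modest gradient. Minor mouse products could therefore be missing from the catalogue.

In these cells, ionophore (2.5 µM, 15 minutes) can indeed be weak. The better default, which the analogy could not supply, is sterile-filtered *Staphylococcus aureus*-conditioned medium. Add it at 1% v/v in PBS with 1 mM calcium chloride for 3 hours at 37 °C, giving vehicle wells 1% uninoculated broth. It can yield substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products. Laboratories report mixed results, so first compare both stimuli on a pilot culture.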